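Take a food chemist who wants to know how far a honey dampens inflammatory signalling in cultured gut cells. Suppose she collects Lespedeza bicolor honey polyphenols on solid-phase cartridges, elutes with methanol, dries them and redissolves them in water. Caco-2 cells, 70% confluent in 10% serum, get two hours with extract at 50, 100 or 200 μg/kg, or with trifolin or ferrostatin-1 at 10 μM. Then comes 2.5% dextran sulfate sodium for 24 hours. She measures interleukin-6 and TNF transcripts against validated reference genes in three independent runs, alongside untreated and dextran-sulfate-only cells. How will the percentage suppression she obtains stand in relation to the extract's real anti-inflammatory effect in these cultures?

Let's walk along the bench and see what else each ingredient does. The cartridge removes most sugar and glucose oxidase, and drying removes methanol, so osmotic stress, enzymatic peroxide and solvent should contribute little. Water may leave some poorly soluble polyphenols behind, and serum will bind others, but that simply defines the exposure we are testing.

Could the treatments lower transcripts by poisoning the cells? Reading the doses per kilogram of medium, we have only 0.05–0.2 µg/mL of extract, roughly submicromolar polyphenol. Toxicity generally needs far more. Trifolin and ferrostatin-1 at 10 µM are also unlikely to be appreciably toxic, and reference normalisation handles modest differences in cell number.

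Dextran sulfate has a second job, because this polyanion can follow RNA through purification and inhibit reverse transcription and PCR. To fake suppression, however, it would have to affect cytokine measurements more than references, and do so differently with extract present. Every challenged well receives the same 25 mg/mL, over a hundred thousand times the extract's mass, so the extract can hardly alter its carryover. Washing the monolayers removes most of it, and a cDNA dilution check would reveal whether lithium chloride cleanup is needed.

We should therefore expect her percentage suppression to be a fair estimate of the extract's real effect on these transcripts, without a substantial built-in bias. Provided dextran sulfate gives clear induction, we calculate it from normalised linear expression as 100 × (dextran sulfate alone − extract plus dextran sulfate)/(dextran sulfate alone − untreated).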